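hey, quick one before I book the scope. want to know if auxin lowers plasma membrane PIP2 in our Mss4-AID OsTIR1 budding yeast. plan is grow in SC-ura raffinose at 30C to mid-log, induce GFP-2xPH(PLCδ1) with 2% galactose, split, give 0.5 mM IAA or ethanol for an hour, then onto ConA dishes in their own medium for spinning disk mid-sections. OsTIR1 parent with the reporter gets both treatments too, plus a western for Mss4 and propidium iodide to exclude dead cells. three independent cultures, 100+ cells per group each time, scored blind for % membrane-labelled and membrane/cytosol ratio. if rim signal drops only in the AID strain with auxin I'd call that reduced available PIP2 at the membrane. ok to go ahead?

Rim fluorescence from GFP-2xPH reflects how the probe partitions between accessible plasma membrane PIP2 and the cytosol. It could therefore fall because the lipid declines, because probe abundance changes, or because the cells are damaged. The useful test is whether any alternative would affect only the degron strain given auxin.

IAA is a weak acid, and at 0.5 mM in acidic synthetic medium it could alter cytosolic pH, growth signalling or GFP brightness. It could also add to damage under illumination. However, the OsTIR1 parent receives the same exposure, so these effects should appear there too. Ethanol is controlled separately, and propidium iodide removes dead cells that have lost their rims. If Mss4 removal did nothing to PIP2, both strains should respond to auxin alike.

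Galactose induction varies between cells, and excess probe can raise cytosolic fluorescence or shield lipid from turnover. Splitting after induction gives both treatments the same starting expression, while the membrane-to-cytosol ratio cancels simple brightness differences. Raffinose avoids glucose repression, and imaging in the same medium prevents both auxin washout and a sudden nutritional or osmotic shift. Tight binding by the tandem probe could conceal a modest decline, but that would complicate a negative result rather than manufacture the proposed positive one.

The PH domain also binds soluble IP3, which could displace it from the membrane. There is little reason, though, for removal of the kinase supplying its precursor to cause a selective IP3 surge. Basal degradation of tagged Mss4 would be apparent from weaker rims in its ethanol control, and the western checks whether auxin actually depletes the protein. An hour allows secondary effects, but the claim concerns available PIP2 and does not depend on a direct mechanism or total lipid content.

The experiment can go ahead as planned. With fairly high confidence, rim loss confined to auxin-treated Mss4-AID cells, alongside Mss4 depletion, can be read as reduced available plasma membrane PIP2 with little risk of being misled.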